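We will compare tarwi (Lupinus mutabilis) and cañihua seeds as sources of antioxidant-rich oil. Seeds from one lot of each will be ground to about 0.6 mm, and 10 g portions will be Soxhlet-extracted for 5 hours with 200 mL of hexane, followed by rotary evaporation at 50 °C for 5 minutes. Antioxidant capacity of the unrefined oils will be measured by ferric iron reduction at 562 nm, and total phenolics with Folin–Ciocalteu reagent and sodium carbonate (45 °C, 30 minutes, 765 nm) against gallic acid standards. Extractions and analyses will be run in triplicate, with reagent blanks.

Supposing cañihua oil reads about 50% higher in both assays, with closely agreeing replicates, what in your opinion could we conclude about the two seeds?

I start by asking what actually reaches the flask. Hexane recovers triglycerides, tocopherols and carotenoids well, but leaves most phenolic acids, flavonoid glycosides and bound phenolics in the meal. So I am measuring the hexane-soluble part of each seed's antioxidants. Using the same solvent for both sounds fair, but the bias only cancels if both seeds divide their antioxidants similarly between polar and nonpolar forms, and I have no reason to expect that of a legume and a pseudocereal. Could it overturn a 50% gap? I think so, because the pool left behind can easily exceed what enters the oil. Ethanol extraction or pressing could give a different gap, or even a different order.

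Does agreement between the assays reassure me? Only a little, since both measure reducing power. Folin–Ciocalteu reagent responds to tocopherols and other reductants, so both could be reporting the same few fat-soluble compounds. Close replicates would tell me that this selective extraction is repeatable.

Then I wonder about the denominator. Tarwi contains roughly 15 to 20% oil and cañihua roughly 6 to 9%. Taking 18% and 7% as illustrations, cañihua's 1.5-fold advantage per gram of oil becomes about 10.5 units against tarwi's 18 for the same weight of seed. The weaker oil could thus deliver more antioxidant per kilogram processed.

I would conclude only that this cañihua lot gives a hexane-extracted oil with about 50% more reducing capacity than this tarwi lot. I could not say that cañihua seed is richer in antioxidants or phenolics, or that its oil would be better under another process. To compare them as sources, I would report results per gram of seed as well as oil, repeat with ethanol or the intended production method, and assay an aqueous methanol extract of the defatted meal.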